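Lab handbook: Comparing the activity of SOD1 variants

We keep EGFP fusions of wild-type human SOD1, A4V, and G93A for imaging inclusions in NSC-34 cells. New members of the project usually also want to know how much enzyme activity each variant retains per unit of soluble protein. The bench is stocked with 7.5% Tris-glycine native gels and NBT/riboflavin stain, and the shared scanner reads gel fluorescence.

1. Reclone into tdTomato for activity gels. SOD1-EGFP migrates too close to endogenous mouse SOD1 on these gels, so host activity gets credited to the variant.
2. Keep EGFP for imaging and denaturing immunoblots, where native mobility is irrelevant.
3. Confirm that untransfected and inactive G85R-tdTomato lanes show no clearing at the fusion positions, because the evidence for separation is only qualitative. Adjust gel percentage or run length if they do.
4. Divide background-subtracted fusion clearing, excluding the host band, by its fluorescence to correct for expression. Normalize to wild type on that gel.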